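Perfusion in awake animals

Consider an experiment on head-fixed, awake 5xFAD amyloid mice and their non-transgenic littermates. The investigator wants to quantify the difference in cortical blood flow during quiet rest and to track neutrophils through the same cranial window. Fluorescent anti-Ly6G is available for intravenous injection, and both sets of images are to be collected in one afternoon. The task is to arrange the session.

Record resting flow before labelling, and calculate the deficit from that recording. In anaesthetised APP^NL-G-F mice, 0.1 mg/kg anti-Ly6G raises cerebral flow with no detected wild-type rise, so identical injections can mask part of a deficit. This is not established for 5xFAD or awake mice, and results differ between labs. Check by giving awake 5xFAD animals either the intended dose or an equal volume of vehicle and comparing flow changes from baseline across a normal session. A larger rise with antibody shows interference. Schedule neutrophil tracking for the second part of the afternoon.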